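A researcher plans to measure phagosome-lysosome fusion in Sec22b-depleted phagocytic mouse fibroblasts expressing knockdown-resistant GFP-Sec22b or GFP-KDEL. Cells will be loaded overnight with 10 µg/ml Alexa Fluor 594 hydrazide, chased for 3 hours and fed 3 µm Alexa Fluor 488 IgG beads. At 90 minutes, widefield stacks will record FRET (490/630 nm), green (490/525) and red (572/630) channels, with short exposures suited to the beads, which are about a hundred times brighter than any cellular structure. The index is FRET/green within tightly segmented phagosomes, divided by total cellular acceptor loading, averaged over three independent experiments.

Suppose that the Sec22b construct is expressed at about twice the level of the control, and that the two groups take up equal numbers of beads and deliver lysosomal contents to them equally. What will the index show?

I'll begin with what moves this index. Lysosomal Alexa 594 reaching the bead surface accepts energy from Alexa 488, raising the FRET signal and lowering the green. With equal delivery, that ratio should match between groups, and dividing by total acceptor accounts for dye loading.

What gives me pause is that GFP also emits in the green channel, and Sec22b can sit in ER closely apposed to phagosomes, so tight segmentation won't exclude it entirely. Twice as much GFP could enlarge the denominator and mimic reduced fusion. But how much would that take? For a 10% drop in the index, the extra GFP would need to contribute about a tenth of the bead's green signal. The beads are about a hundred times brighter than any cellular structure, so GFP contributes roughly 1%, or perhaps 2% in the brighter group. The difference is therefore around 1%. Widefield haze could add a little, but a tight mask on a bright bead in a flat fibroblast leaves little room for a tenfold increase.

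I also wonder about GFP's emission tail leaking into the 630 nm FRET channel. That is only a small fraction of an already faint signal, and it would push the ratio slightly the other way. GFP is essentially unexcited at 572 nm, so the loading measurement is unaffected.

I expect essentially the same index in the GFP-Sec22b and GFP-KDEL groups, correctly reporting equal fusion. Any bias from the twofold expression difference should be roughly a percent, lost within ordinary experimental variation.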